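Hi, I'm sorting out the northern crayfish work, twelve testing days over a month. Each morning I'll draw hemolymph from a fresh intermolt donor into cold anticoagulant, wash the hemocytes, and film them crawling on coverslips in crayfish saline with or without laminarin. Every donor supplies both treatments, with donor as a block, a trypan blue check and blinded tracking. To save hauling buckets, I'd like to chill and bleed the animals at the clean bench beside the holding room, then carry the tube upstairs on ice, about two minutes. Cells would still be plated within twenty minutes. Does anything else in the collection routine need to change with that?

The move adds two minutes of carrying a tube of hemolymph, already in cold anticoagulant and on ice, while plating stays within twenty minutes. Crayfish hemocytes clot and degranulate readily, so activation before filming is what matters most.

Say laminarin appears to change crawling. Could the new routine have created that difference? Chilling, bleeding and transport all happen before the sample is divided, so both treatments inherit the same history. A rougher bleed or slower walk on one morning goes into the donor block, and blinded tracking keeps expectations out of the measurements. None of these would consistently favor the laminarin coverslip.

And if the treatments look identical, could collection have hidden a real response? Stray microbial glucans or endotoxin could activate both groups, and a holding room has plenty of microbes in its tank water. But the bleeding happens at a clean bench outside that room, and the animal's own wet cuticle would be a source on either floor. Warming or agitation could also trigger cells, yet a short walk on ice in anticoagulant offers little opportunity for either. Trypan blue would reveal loss of viability. It would not detect activation, although serious clumping or degranulation should be apparent in the control films.

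Could bleeding nearby affect the donors still waiting over the month? Crayfish respond to alarm cues in hemolymph from injured neighbors, and repeated stress might shift their hemocyte behavior. Those cues travel through water, however, and here the hemolymph goes into a tube at a separate bench and then upstairs. Nothing described gives it a route into the holding tanks. Using a fresh intermolt donor each morning also avoids the effects of repeated bleeding and limits variation from the molt cycle.

If anything, sparing each animal a sloshing trip in a bucket should reduce handling stress just before the draw. Bleed them downstairs and carry the tube up on ice as you propose; the rest of the collection routine can stay as it is.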